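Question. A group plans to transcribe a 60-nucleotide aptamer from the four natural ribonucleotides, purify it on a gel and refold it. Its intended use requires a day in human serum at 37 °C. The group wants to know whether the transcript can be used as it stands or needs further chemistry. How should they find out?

Model answer. The test depends on a biological fluid whose activity varies with its source. Such variation can reverse a decision when some sources put the result above the threshold and others below it. Heavily 2′-modified aptamers are in that position: their half-lives can vary over tenfold among human sera, so they need several sera and a clinically validated comparator.

This transcript, though, is unmodified RNA, which degrades rapidly in almost any serum. A change of donor will not bring it near a day's survival.

One ordinary serum is therefore enough. Incubate at 37 °C, quench samples at zero and over the first hour, and run a denaturing gel. Expect the full-length band to vanish early, and plan on stabilising chemistry.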